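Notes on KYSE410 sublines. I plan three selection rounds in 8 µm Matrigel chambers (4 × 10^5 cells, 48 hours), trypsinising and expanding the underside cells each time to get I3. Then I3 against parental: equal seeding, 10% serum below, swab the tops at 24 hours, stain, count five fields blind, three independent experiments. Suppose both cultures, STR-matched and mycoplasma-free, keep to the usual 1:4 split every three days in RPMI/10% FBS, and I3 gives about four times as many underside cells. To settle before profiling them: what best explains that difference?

My stain counts cells present underneath at 24 hours, so it responds to crossing, staying attached and dividing. Could I3 simply be growing faster? If it were no more invasive, growth would have to supply the whole fourfold difference, which means two extra doublings in a day. A 1:4 split every three days implies a doubling time of roughly 36 hours, or about 1.6-fold growth during the assay. I3 would need to double about every nine hours, even granting it the full day, and such a culture would overrun that schedule. Splitting could hide a modest difference, but even a 24-hour doubling time would give only about 1.25-fold. With no change in crossing, I would see nearly equal counts.

I also wonder which step I have selected, since better attachment, motility and response to serum all help cells through Matrigel. These could contribute substantially, but they are components of invasion as this assay measures it. Uncoated inserts would matter only if I wanted to claim matrix penetration specifically.

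My best explanation is that selection enriched cells with a heritably greater ability to cross the Matrigel-coated membrane, with proliferation contributing little. I would go ahead and profile I3 as a more invasive subline in vitro.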